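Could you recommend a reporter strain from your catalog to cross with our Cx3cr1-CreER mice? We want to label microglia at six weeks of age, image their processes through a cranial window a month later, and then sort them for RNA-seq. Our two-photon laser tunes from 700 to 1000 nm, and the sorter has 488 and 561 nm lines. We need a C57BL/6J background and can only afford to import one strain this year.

I don't have a catalog of my own, but I would import Ai14, the Rosa26 tdTomato reporter from The Jackson Laboratory (stock 007914), which is congenic on C57BL/6J. It fills fine microglial processes brightly and sorts cleanly with your 561 nm line. One copy is enough, so you can use the first generation of the cross.

The two-photon peak of tdTomato lies near 1050 nm, beyond your range, but Ai14 is bright enough to image at 950 to 1000 nm. Start around 980 nm and check the power at the objective, since output drops near the tuning limit. Red also keeps the reporter distinct from the EYFP expressed by one widely used Cx3cr1-CreER allele.

At six weeks, give tamoxifen in corn oil at 75 mg/kg IP daily for three to five days. A month later, labeled blood monocytes will largely have been replaced, while microglia and long-lived border macrophages remain red. Implant the window three to four weeks before imaging so inflammation can settle.

The main drawback is that Ai14 recombines in some microglia without tamoxifen, so include oil-only, Cre-positive littermates. This matters little for general imaging and sorting, but if the label must strictly date from six weeks, R26R-EYFP is less leaky. It is much dimmer, however, and unsuitable if your driver already expresses EYFP.

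For RNA-seq, sort live, single, tdTomato-positive cells that are CD11b-positive, CD45-low and CD206-negative. Dounce the tissue on ice, or add transcription inhibitors during enzymatic digestion, because warm dissociation induces activation genes. Collect the cortex beneath the window separately, and include a few unoperated mice to reveal any effect of surgery.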